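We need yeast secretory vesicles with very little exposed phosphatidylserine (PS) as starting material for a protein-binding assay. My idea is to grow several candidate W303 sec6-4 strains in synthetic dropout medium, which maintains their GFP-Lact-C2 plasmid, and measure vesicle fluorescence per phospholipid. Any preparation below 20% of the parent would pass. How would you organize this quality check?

I would hold off on the 20% cutoff, because it might reject even perfect material. With YEF473 sec6-4 cells and integrated mRFP-Lact-C2, growth in synthetic SD leaves PS-free low-density vesicles with about two-thirds of the parental signal. A preparation only a third dimmer can therefore be exactly what you want. Your strain, probe and recipe differ, so that figure may or may not carry over.

Find your own lower limit by making a cho1Δ version of the parent, which will be unable to produce PS. Grow it beside the parent in each medium under consideration, with 1 mM ethanolamine throughout if it needs that to grow. Include the parent carrying the binding-deficient Lact-C2-AAA probe, and compare replicate vesicle preparations from all three.

Consider integrating the reporter so that you can use YPDA, after checking survival at 37°C. In the YEF473 system, SD gives four to five times the background of that rich medium.

Choose a medium in which both controls sit far below the parent, and pass preparations that read close to its cho1Δ value.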